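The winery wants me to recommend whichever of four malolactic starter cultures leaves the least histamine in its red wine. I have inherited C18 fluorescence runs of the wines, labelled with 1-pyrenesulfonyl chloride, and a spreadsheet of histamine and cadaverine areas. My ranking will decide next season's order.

First I must locate every histamine peak by running histamine alone, at several concentrations, against a blank. Unlike linear amines, which give one, it can give three widely scattered excimer peaks, all of the full, doubly labelled mass. Evidence is sparse, so I will trust my own count. I will then total those areas in calibrants and wines, rerunning if the peak just after cadaverine has a resolution below 1.5. Ranking on a single peak could reward a culture whose histamine was partly overlooked or counted as cadaverine.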